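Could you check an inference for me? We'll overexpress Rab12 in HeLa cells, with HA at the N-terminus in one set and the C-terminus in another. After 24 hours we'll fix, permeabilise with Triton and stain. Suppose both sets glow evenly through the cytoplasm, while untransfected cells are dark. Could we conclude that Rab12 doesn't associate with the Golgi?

Nonspecific antibody is the usual suspect, but dark untransfected cells would dispose of that. My concern is that both sets share a preparation that retains loose molecules along with anchored ones. When the loose population is large, a local concentration can vanish into it, and two experiments can agree merely because they have the same blind spot.

Your loose population is cytosolic Rab12, crosslinked before the Triton arrives. It can mask a real Golgi pool regardless of tag position, so you would risk a false negative.

Before concluding anything, treat washed, unfixed cells with 40 µg/mL digitonin in acetate buffer for 5 minutes on ice. Wash, give 5 minutes in fivefold buffer, wash again, and only then fix and stain for HA and TGN46. Experience elsewhere is mixed, so test this beside your original preparation. If HA emerges on an intact Golgi, you can claim an extraction-resistant pool there, though not what fraction is bound in life.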